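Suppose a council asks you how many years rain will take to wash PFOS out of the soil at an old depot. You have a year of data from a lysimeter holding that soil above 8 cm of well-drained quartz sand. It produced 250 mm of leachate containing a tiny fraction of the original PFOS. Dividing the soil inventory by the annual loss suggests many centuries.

That forecast may mostly describe your sand. Its air-water interfaces retain PFOS, delaying breakthrough by roughly 65 mm of drainage per centimetre. Eight centimetres needs about 520 mm, and you collected 250. The estimate could be off severalfold, so check it by extracting the sand with its pore water. Add that mass to the leachate mass to find what the soil released, and only then forecast. Next time, omit the bed or keep its delay below about a tenth of expected drainage, and test the assembly against a tracer under unsaturated flow.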